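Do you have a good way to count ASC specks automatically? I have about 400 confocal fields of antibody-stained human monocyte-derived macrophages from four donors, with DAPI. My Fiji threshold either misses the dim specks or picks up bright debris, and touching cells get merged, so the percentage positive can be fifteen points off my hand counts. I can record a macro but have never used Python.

I'd use CellProfiler, which is free and needs no coding. Max-project any stacks, find nuclei with IdentifyPrimaryObjects, then separate touching cells with IdentifySecondaryObjects (Propagation) on the diffuse ASC signal.

Bring out dim specks with EnhanceOrSuppressFeatures (Speckles), then detect objects about 0.5 to 2 µm across, converted to pixels. Filter debris by size and roundness, and assign specks to cells with RelateObjects. Speck-positive cells lose diffuse ASC, so if their outlines collapse, expand nuclei by a fixed distance instead.

Tune on 20 hand-counted fields covering all donors and unstimulated controls, check on 20 fresh ones, then lock the settings and report percentage positive per donor.

If you'd rather stay in Fiji, StarDist for nuclei plus Find Maxima for specks is macro-recordable, though weaker at rejecting debris.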